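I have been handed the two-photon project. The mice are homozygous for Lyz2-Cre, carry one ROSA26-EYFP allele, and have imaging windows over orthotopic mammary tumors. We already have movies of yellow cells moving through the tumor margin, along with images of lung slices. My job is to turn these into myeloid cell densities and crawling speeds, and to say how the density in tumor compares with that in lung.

Before counting, I need to know what share of the cells I can see. Healthy blood would suggest that most neutrophils glow, but inside a mammary tumor I should allow for only a fifth, and about half of the monocytes, macrophages and CD11b+ dendritic cells. Two Cre copies are no protection. Lung neutrophils label better and alveolar macrophages almost completely, so raw counts would exaggerate any excess in lung.

Those figures rest on one model and reporter, and labs disagree, so I need my own. At the imaging endpoint, I will take tumor, lung and blood from the same mice for flow cytometry. I will gate each population by surface markers, then score EYFP against a Cre-negative tumor bearer. Nearly uniform alveolar macrophage labeling will tell me that the genetics work.

For densities, I will count antibody-stained sections regardless of EYFP. I will report speeds as those of labeled cells only, because the visible minority of neutrophils may behave differently from the rest.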